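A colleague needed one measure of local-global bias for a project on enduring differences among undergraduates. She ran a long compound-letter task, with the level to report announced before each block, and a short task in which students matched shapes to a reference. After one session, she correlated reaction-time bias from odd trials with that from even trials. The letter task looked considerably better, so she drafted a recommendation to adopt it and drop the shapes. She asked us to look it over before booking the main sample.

The recommendation probably keeps the less repeatable score. Retest correlation is roughly stability × √(R₁R₂), where stability describes how well error-free scores correlate across days, and each day's R is 2h/(1+h) for odd-even correlation h. Her comparison assumes that the tasks share the same stability.

That assumption is unsafe. Bias under an instructed level can be very consistent within a visit yet retest at only 0.3-0.4, probably because passing states colour the whole visit. Undirected matching can retest near 0.7, even as a reaction-time difference. Nor does her low matching h set a ceiling. With so few trials, it remains too uncertain after correction.

She should favour matching for now, mixing about 32 single-match trials with 32 free-choice trials, and test both tasks on two days a week apart. She can then bootstrap students for both correlations and solve for stability. If matching retests at or above its low split-half, it deserves more trials. The return visit matters because the directed task's instability is well supported, while the matching reaction-time forecast rests on little evidence.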